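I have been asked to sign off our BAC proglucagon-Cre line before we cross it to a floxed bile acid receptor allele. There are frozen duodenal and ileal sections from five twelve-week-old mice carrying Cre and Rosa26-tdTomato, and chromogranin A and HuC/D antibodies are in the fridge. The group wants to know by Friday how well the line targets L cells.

I must score the lamina propria as a compartment in its own right. This driver also marks hormone-negative mesenchymal cells in villus cores. They appear after birth and can apparently drive a knockout phenotype, though that evidence covers only a tumour suppressor. Neither antibody in the fridge would identify them, so I will stain for GLP-1, vimentin and α-smooth muscle actin, then search many villi for clustered red spindle cells. My specificity figure will be red GLP-1-positive cells divided by all red cells, stroma included.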